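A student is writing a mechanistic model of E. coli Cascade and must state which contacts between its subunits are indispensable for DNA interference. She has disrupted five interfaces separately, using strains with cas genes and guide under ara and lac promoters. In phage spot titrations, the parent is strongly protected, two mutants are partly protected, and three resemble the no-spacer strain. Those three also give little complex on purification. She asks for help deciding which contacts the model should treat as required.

**1. Can the three unprotected mutants define the required contacts?**

They cannot yet, because a required contact implies that interference disappears without it. Weak interference can leave plaquing unchanged, probably because a plaque grows through many rounds of infection that swamp partial defence. The parent's large effect says little about sensitivity at the weak end. Low purification yield does not settle matters either, as a complex that is hard to recover may still work inside cells.

**2. What should she measure before building the model?**

She should measure plasmid transformation, where the outcome turns on establishment in a single cell. She needs an empty vector, a version with the protospacer and a functional PAM, and a matching version with a known escape mutation, such as a mismatch at the first seed position. The backbone must coexist with her expression plasmids.

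She grows the mutants, parent and no-spacer strain with 1 mM each of IPTG and arabinose before making them competent, so that incoming DNA meets assembled complexes. Using three or more independent batches, she electroporates about 10 ng of each plasmid into its own aliquot, selects for it, and records colonies per microgram.

Each batch yields I = log10(empty-vector efficiency / target efficiency), from which she subtracts the no-spacer value. The parent should score near 2, and escape and empty plasmids should transform equally well throughout.

**3. How do the scores enter the model?**

A repeatable, target-specific reduction outside the baseline scatter means that the contact contributes to interference but some activity survives its disruption. She should mark a contact as required under these conditions only when the confidence interval covers zero and rules out roughly 0.5. This threefold margin is provisional, and undecided cases need more batches. Support for the assay's greater sensitivity is limited, so a known weakened control is a useful check.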